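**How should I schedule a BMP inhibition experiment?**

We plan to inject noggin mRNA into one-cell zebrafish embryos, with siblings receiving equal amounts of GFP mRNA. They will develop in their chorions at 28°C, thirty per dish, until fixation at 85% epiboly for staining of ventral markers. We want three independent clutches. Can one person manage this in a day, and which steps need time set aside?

**Best answer**

Injection damage is the usual worry, but your GFP siblings control for that.

What might lengthen the day is that the embryos stay enclosed during treatment. An inhibitor that must soak through a coat can arrive too sparsely to act, making its target seem unimportant. Bath-applied dorsomorphin dihydrochloride reportedly loses much of its effect with chorions on, probably in this way, and calls for dechorionation beforehand.

Your needle, though, carries the mRNA past the chorion, and the embryo makes Noggin itself. Rearing injected embryos intact is standard.

One day is enough. Stagger the three spawnings by about 45 minutes, inject each promptly, and discard unfertilized or damaged eggs at blastula stages. Fix each clutch by morphology, roughly nine hours after fertilization.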